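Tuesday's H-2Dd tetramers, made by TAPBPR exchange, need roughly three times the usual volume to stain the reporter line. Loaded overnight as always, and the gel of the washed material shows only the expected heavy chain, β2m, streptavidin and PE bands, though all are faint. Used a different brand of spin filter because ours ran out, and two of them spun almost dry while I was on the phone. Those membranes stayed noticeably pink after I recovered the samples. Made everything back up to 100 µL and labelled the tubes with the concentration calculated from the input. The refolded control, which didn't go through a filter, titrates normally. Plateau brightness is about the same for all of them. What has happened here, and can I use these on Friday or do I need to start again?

You most likely lost about two thirds of the tetramer on the filters, so the labels overstate the concentration. You can use them on Friday at the volume that gives plateau staining, provided you have enough and the background is clean.

The pink membranes are retained PE conjugate, and uniformly faint bands fit loss of whole tetramer. A normal plateau can hide incomplete loading, but overnight incubation and the absence of a TAPBPR band make that unlikely here. Spinning nearly dry encourages sticking and aggregation, but if the other preps are equally weak, the new membrane is probably the main culprit.

Before Friday, I would do the following:

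- Spin each tube at about 14,000 g for 5 to 10 minutes at 4 °C and keep the supernatant, since aggregates cause false positives.
- Read the PE absorbance at 565 nm against the refolded control, ideally on a microvolume instrument, and relabel. A reading of 0.82 at a 1 cm path is about 0.1 mg/mL PE. Roughly a third of the expected value confirms simple loss, while a normal value points to inactive material.
- Run a twofold titration on the reporter line and a TCR-negative line, treating the two dried preps separately. Match any irrelevant-peptide control by measured PE concentration.

Remake only those that are in short supply, stain the negative line or remain weaker than your usual exchanged preps at matched concentration. Even good exchanged H-2Dd tetramers can need two to three times the concentration of refolded ones. With overnight loading, starting by Wednesday leaves Thursday for titration, and the refolded tetramer is a fallback for its own specificity.

Next time, use your usual filters or low-binding regenerated cellulose with the same cutoff. Pre-rinse them, spin in 2 to 3 minute bursts, keep at least 50 µL above the membrane and rinse it gently when recovering the sample. If you still have the pink filters and they are wet, a 15 minute soak in 50 µL of buffer may recover some, but keep that separate until tested. Store everything dark at 4 °C, and don't freeze it.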